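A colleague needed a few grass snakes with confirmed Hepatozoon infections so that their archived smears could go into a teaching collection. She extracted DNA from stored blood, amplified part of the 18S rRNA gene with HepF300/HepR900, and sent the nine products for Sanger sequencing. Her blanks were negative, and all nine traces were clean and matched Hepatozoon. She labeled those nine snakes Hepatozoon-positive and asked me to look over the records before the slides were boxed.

Her labels are correct. These primers can mislead when a sequence comes back as an eimeriorinid, such as Schellackia or Lankesterella, because they favor those parasites in mixed infections and can leave Hepatozoon invisible behind a clean trace. Such an animal needs an independent test. Here every sequence was Hepatozoon, which directly establishes the infection she was looking for. She makes no claim that other parasites are absent, so nothing needs retesting. She can box the slides with all nine snakes recorded as positive.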